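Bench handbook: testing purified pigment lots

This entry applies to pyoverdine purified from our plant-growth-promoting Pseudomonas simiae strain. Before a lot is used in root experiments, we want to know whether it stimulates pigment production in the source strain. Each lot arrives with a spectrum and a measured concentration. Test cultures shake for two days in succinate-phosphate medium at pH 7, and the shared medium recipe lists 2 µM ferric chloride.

1. Omit the ferric chloride and use acid-washed flasks. That salt can leave controls producing heavily, so an active lot may appear inhibitory because it delivers iron.
2. Add the lot at 0, 1 and 5 µM before any iron, allowing it to bind the metal before precipitation.
3. Supply fresh ferrous sulfate at 2 µM. This is the decisive step, because it can repress background synthesis for two days without a chelator. Dissolve 27.8 mg FeSO₄·7H₂O per 100 mL, filter at 0.2 µm, and use 2 mL per liter immediately.
4. Inoculate lightly and shake at room temperature for two days. Include ferric counterparts to reveal the salt's influence.
5. Verify growth and negligible pigment in untreated ferrous flasks, since these conditions rest on one strain of another species. Otherwise, titrate to the lowest repressing iron level.
6. Calculate supernatant A400/0.019 for a 1 cm path, then subtract the dose to count only new pigment in µM. A rise above the ferrous control indicates stimulation.
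7. Check that 1 µM ferrous sulfate alone represses. If so, stimulation by 1 µM pigment argues against simple sequestration.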